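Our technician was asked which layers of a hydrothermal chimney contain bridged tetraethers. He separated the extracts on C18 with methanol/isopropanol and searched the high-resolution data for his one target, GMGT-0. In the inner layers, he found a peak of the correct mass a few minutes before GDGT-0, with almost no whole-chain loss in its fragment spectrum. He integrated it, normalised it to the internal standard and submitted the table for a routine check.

The target, GMGT-0, is an isoprenoid tetraether, so a few minutes before GDGT-0 is the right place to find it on C18. An early search becomes misleading when it is extended to the branched compound brGMGT-1a, which is expected within the minute after brGDGT-1a. He is measuring no branched compounds, so his window can stay. The suppressed chain loss also supports a bridge and argues against GDGT-1, which has the same mass. The table can be approved for comparing the layers.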